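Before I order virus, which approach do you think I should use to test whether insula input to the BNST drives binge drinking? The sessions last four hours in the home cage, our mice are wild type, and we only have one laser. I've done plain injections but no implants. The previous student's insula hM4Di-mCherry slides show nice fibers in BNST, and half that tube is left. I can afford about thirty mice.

I'd use projection-targeted hM4Di, with retrograde Cre in BNST and Cre-dependent receptor in insula. It needs only injections, covers long sessions and lets you run all cages together. The leftover virus is probably not Cre-dependent if it worked alone in wild types, so check the label before counting on it.

Inject bilaterally, about 150 to 200 nL of AAVretro-Cre in BNST and 300 nL of AAV8-hSyn-DIO-hM4Di-mCherry in insula. Pilot four mice, then split the rest into thirteen hM4Di and thirteen DIO-mCherry controls. Allow four weeks and habituate them to injections. Give DCZ at 0.1 mg/kg or vehicle 15 minutes before drinking, counterbalanced across weeks. Read bottles at two and four hours, since the effect may wane, and check blood ethanol, sucrose intake and locomotion.

The catch is that systemic ligand inhibits these neurons' outputs everywhere, including any collaterals to amygdala. Map those in the pilot by co-injecting a Cre-dependent membrane-targeted GFP and immunostaining, because hM4Di-mCherry can underreport axons.

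If collaterals are substantial, frame the result around BNST-projecting neurons. To claim the terminals specifically, follow up with ligand through BNST cannulas, where your leftover virus could serve. Optogenetics is only worth the trouble if you need timing within drinking bouts.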